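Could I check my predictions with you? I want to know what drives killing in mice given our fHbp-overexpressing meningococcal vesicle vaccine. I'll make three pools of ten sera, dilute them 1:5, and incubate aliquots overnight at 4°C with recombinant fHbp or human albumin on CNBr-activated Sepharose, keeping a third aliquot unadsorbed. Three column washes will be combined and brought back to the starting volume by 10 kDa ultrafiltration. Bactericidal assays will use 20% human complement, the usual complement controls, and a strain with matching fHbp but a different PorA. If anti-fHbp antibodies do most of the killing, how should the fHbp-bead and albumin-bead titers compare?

The fHbp-bead titers should be much lower, probably by fourfold or more and perhaps below detection, while the albumin-bead titers stay close to the unadsorbed ones. The fHbp beads hold back the specific antibodies, so the unbound material you collect loses most of its killing activity. Could the handling alone cause that drop? I don't think so. IgG is about 150 kDa, so a 10 kDa filter retains it, you restore the volume, and the albumin aliquot shares any general losses. The mismatched PorA also keeps anti-PorA antibodies from masking the depletion. Count the 1:5 dilution in all three titers, and expect the same pattern in each pool.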